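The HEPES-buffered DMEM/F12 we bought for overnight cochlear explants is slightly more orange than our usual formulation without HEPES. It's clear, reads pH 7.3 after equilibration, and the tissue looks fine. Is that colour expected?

Yes, a slightly more orange shade is normal, and with clear medium, a pH of 7.3 and healthy tissue, I'd carry on using it.

The colour comes from phenol red, which shifts from red towards orange as pH falls, so 7.3 can look noticeably warmer than 7.4 or 7.5. HEPES is itself colourless, but it limits the alkaline drift that turns ordinary medium pink in room air. Formulations can also differ in bicarbonate and phenol red content.

Keep using the CO2 level suited to its bicarbonate concentration, and store the bottle in the dark, because HEPES medium containing riboflavin can generate peroxide in the light. If you'd like a colour reference, incubate a dish of medium alone beside the explants. Only cloudiness or a marked turn to yellow would call for another look.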